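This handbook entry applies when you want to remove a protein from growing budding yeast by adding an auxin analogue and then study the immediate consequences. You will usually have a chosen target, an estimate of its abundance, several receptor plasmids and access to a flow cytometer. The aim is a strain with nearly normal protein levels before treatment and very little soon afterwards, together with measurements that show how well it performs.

1. Integrate OsTIR1(F74G) under the moderate ADH1 promoter, which already supplies enough receptor. The much stronger TDH3 (GPD) promoter brings no gain and can increase both untreated degradation and the amount left after treatment. This penalty varies by target, and its mechanism is unproven.

2. Attach mIAA7 or AID* and a fluorescent tag facing the cytosol or nucleoplasm, where the receptor can reach them. Expect untreated levels to shift by roughly 10% with mIAA7 and 20% with AID*, against 35% with mAID.

3. Add 0.5 µM adamantyl-auxin to growing cells. Sample at 0, 15, 30, 60, 90 and 120 minutes to capture both speed and plateau. Up to 5 µM may help slightly with very abundant targets.

4. Measure your signal F(t), untagged background B and tagged, receptor-free signal N. Report basal loss, 1 − (F(0) − B)/(N − B), and fraction remaining, (F(t) − B)/(F(0) − B), because the second alone hides protein lost before treatment.

5. Interpret the curve by abundance. Around the 80th to 90th percentile, even membrane proteins can drop about 90% in 30 minutes and over 95% in 60, so investigate plateaus above 10%. The top 5% may need two hours or more. The very most abundant may lose only 10–50%, probably through continued synthesis, and extra receptor will not rescue them.

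6. If depletion is poor, compare ADH1 with the weak RNR1 promoter before adding receptor or localisation signals. RNR1 is slightly slower and unsuitable for highly abundant targets. Keep whichever leaves least at your assay time with acceptable basal loss.

7. If basal loss remains excessive, use estradiol-inducible GEM-GAL for the receptor. Pre-induce briefly with 800 nM estradiol, because adding it with auxin costs about an hour, while overnight induction causes more basal loss than ADH1.

8. Repeat the promoter comparison for scarce targets, other conditions or other organisms, since these expectations rest on a few abundant, C-terminally tagged proteins in W303.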